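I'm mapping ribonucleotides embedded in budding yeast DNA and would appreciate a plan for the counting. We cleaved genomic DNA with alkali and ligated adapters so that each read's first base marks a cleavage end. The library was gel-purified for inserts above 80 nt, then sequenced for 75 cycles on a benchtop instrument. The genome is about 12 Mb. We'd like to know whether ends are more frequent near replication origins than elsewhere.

Each of your reads starts at a break and continues for 75 cycles, however soon the fragment ends. Closely spaced breaks make short fragments, and gel purification does not reliably exclude them. Even half the reads could therefore contain 3′ adapter. Aligning them end-to-end as they are would preferentially discard heavily cleaved regions.

Measure your own fraction by locating adapter in the raw reads. Remove it, preserve the first base, save the insert lengths, and align all reads. For any substantial remainder, try exact 5′ prefixes one base shorter each round, accepting the first match. Begin with a floor of k = 16, where random hits, 2G/4^k, are about 0.006 for your genome size G. Tune this with shuffled reads.

Count ends by strand and insert length, calling inserts short only when adapter follows. Weight reads with n equal placements by 1/n. At each length, divide the fraction of mapped reads near origins by the fraction of the genome those windows occupy. Short and long fragments may favour different regions, so report both, alongside control windows and unique-only counts.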